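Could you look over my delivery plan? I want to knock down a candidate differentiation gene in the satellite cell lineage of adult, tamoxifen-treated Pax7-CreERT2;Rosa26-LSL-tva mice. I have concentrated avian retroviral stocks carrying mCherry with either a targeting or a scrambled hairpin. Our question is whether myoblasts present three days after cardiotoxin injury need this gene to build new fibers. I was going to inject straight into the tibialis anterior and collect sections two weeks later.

Inject locally about three days after cardiotoxin, as you planned. Myoblasts are proliferating then, which suits RCAS vectors. Compare labeled fibers and labeled single cells between targeting and scrambled mice.

Damage becomes a problem when the question concerns quiescence, because it activates the cells under study. In that case, three daily tail-vein doses of concentrated virus can label enough cells in uninjured muscle, although labs report mixed success and a pilot is needed. Your question concerns regeneration, so you have no resting state to protect. Confirm labeling and knockdown in a few mice, and proceed.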